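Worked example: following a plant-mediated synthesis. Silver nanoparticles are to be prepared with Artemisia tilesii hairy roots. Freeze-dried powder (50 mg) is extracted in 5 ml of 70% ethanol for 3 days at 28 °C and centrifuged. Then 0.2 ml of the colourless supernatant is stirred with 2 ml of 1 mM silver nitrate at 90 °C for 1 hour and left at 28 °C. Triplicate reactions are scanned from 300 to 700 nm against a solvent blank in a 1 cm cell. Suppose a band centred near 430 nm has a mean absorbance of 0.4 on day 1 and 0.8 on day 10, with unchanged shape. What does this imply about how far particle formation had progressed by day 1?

A band near 430 nm is the plasmon absorption of metallic silver particles. At fixed position and shape, its height is approximately proportional to the amount of silver in those particles, and absorbances of 0.4 and 0.8 are within the normal linear range.

One risk is that something other than new metal doubles the signal. Aggregation or substantial ripening would generally shift or broaden the band. Oxidised phenolics can turn brown, but give a sloping background. The extract starts colourless and is diluted elevenfold, and a background large enough to add 0.4 would alter the spectral shape. Evaporation would have to halve the volume, which is implausible in closed tubes.

Another is that the reagents might be exhausted during heating, leaving nothing to react later. The mixture contains 2 µmol of silver in 2.2 ml, or 0.91 mM. Taking a rough absorption coefficient of 10,000 per molar per centimetre per silver atom, complete reduction would give an absorbance near 9. The readings thus represent roughly 4% and 9% of the silver, uncertain by about twofold, so silver is far from exhausted. The extract comes from 2 mg of root. Phenolics at roughly 1% would supply about 0.1 µmol, or a few tenths of a micromole of electrons, against roughly 0.2 µmol needed by day 10. Reductant may therefore limit the eventual yield, but could support the observed rise. Fast reductants reacting at 90 °C, followed by slower ones over days, would fit.

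Particle formation was therefore far from finished on day 1, when only about half the particulate silver present on day 10 had formed. That is at most about half the eventual yield, since two readings do not establish a plateau, and it corresponds to only a few percent of the silver supplied.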